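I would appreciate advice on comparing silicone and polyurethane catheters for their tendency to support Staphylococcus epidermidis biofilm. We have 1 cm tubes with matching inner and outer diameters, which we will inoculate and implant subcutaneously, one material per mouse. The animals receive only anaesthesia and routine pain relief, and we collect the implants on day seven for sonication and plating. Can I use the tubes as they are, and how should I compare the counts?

You can use them whole. Tube shape becomes a concern when the experiment tests a systemic antimicrobial. With no flow and with host cells clogging the ends, the interior can escape exposure and make the treatment look weak. That is when pieces should be cut open lengthwise and laid lumen down. Your mice get no antimicrobial, so there is no drug effect to conceal. Intact tubes support biofilm well, and the organisms inside belong in your total.

Give both materials the same serum coating, inoculum, adhesion time and rinse. Plate a few extras of each before surgery so that you can recognize differences in initial attachment. Assign mice randomly, use the same implant site, and keep neighbouring pieces apart.

On day seven, process everything with identical sonication settings. Take the mean log10 CFU of the pieces from each mouse, and compare materials with the mouse as the experimental unit. Report the difference between group means with a confidence interval, then repeat with a fresh culture on another occasion.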